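## A RUSH reporter can stay slow while other cargoes recover

When you test whether starvation changes ER export in general, the answer can depend on the cargo and assay you choose. RUSH times Golgi arrival after biotin frees a reporter from a streptavidin hook. In human RPE1 cells starved in Earle's salts (EBSS), the RUSH reporter ManII-SBP-GFP is delayed at both 2 and 24 hours. Yet ss-DsRed, released from aggregates by the ligand SLF, arrives late at 2 hours and at about the fed rate at 24. Accumulation of endogenous ERGIC-53 at new peripheral sites, which needs no trigger, also slows and recovers. Generalising from that RUSH reporter would miss their recovery.

## Slow release or slow cargo?

A RUSH delay need not mean slow export, because arrival time also includes biotin uptake and unhooking. Additional RUSH cargoes share those steps, so their agreement cannot exclude a release effect.

One possible explanation for the disagreement is that prolonged starvation slows biotin-triggered release. Another is that ManII export really stays slow and RUSH reports it correctly. The two reporters differ in cargo, retention and trigger together, and the ERGIC-53 assay also differs in readout, so none of these can be singled out.

## Vary the release mechanism

Run three assays side by side in fed cells and after 2 and 24 hours in EBSS:

- Release the RUSH reporter with 200 nM biotin and time Golgi arrival.
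- Release FKBP-aggregated ss-DsRed with 50 µM SLF and time Golgi arrival.
- Follow endogenous SNAP-tagged ERGIC-53 accumulating at new peripheral sites, as a trigger-free proxy for export.

If only RUSH is slow, repeat it in fed and starved cells with much more biotin. If the gap closes, release was limiting. If it persists, put the same cargo in the SLF system. A delay that follows the cargo points to a real transport defect, while one that stays with RUSH points to the assay.

## Limits, and when RUSH is enough

This pattern applies to complete replacement of the medium with EBSS, so start there before varying single nutrients. Don't assume that it carries over to other RUSH cargoes, cell types, treatments or durations.

After 2 hours of starvation in RPE1 cells, ManII-SBP-GFP slows along with the other two cargoes. RUSH alone is enough for a claim about its own cargo's speed when release is measured and unchanged.

Claim a general export defect only when both release systems and the endogenous cargo slow. If only RUSH slows, report a delay specific to that cargo or assay.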